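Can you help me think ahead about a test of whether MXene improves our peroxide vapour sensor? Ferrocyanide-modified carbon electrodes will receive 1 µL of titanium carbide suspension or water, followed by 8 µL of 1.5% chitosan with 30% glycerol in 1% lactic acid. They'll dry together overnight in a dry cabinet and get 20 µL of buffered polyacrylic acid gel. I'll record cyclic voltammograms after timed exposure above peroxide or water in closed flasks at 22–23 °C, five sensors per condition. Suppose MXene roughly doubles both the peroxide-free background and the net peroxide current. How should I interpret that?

Peroxide dissolves in the gel and oxidises ferrocyanide, and the resulting ferricyanide is reduced at the electrode. Conductive MXene can add accessible surface, raising both capacitive background and mediator current. Overnight drying is unlikely to explain the difference, since both sets dry together, glycerol retains water, and the 20 µL of gel rehydrates the thin film.

I would read your result as roughly doubled response at that exposure, consistent with a larger effective electrode area. Signal relative to background is unchanged, so it does not establish specific catalysis. The detection limit improves only if the scatter among your water blanks grows less than twofold, so compare net current divided by that standard deviation.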